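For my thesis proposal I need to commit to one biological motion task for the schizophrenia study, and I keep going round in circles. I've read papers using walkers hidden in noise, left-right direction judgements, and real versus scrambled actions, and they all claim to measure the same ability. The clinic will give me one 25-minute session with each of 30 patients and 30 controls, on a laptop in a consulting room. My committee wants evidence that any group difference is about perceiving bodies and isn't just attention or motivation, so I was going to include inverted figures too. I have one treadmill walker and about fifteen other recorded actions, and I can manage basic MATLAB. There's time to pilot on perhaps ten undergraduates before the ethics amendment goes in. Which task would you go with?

I'd use left-right direction judgements on your treadmill walker in scrambled-walker noise, upright and inverted. It is easy to explain, limits local motion cues, and avoids the yes/no bias that can differ in patients. Your other actions would suit a recognition study better.

Show one-second clips with jittered position and untimed responses. After unmasked practice, vary noise dot number with a three-correct-harder, one-wrong-easier staircase (Palamedes handles this), with about 100 trials per orientation. Add 10% unmasked catch trials to measure attention. Allow 20 minutes including breaks. Your committee's test is the group by orientation interaction, though 30 per group will only reliably detect a large one.

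Use the pilot to check that inverted performance is well above floor, as patients will probably do worse. If it isn't, lengthen the clips and practice.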